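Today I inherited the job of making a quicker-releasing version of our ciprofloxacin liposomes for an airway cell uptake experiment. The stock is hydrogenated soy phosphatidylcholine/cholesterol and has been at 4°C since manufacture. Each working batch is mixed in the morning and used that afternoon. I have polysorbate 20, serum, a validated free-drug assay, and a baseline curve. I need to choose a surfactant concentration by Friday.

My first thought is to titrate the surfactant and compare release curves. Is there any reason that would mislead me?

There would be if these vesicles went through a freeze. Sucrose does not guarantee protection then: polysorbate 80 clumps the lipid, while polysorbate 20 and Brij 30 leave it dispersed. Even those two chiefly supply a burst, and the retained drug, now crystalline, comes out at around half its former speed.

But our stock has only been refrigerated, and my batches are used the day I make them. Nothing here causes freeze-induced crystals or agglomeration. The ordinary titration is right, and I have no need for cryoprotectant or a thawing screen.

First, I will dilute the liposomes under hypotonic conditions and add polysorbate 20 to 0.2%, 0.3%, and 0.4%. Drug and lipid concentrations will match across tubes, and a fourth tube will receive the same diluent without surfactant.

Next, I will mix them, give them all the same standing time, and check that they look uniform. I will measure total and free drug in each.

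Then I will incubate replicate samples in 50% serum at 37°C, sampling at zero, thirty minutes, and later times spanning the cell exposure. As in any release assay, I will allow for what was free at the start. With R as percent free drug, thirty-minute release is 100 × (R30 − R0)/(100 − R0).

Finally, I will take the lowest concentration that gives the speed we need and include a matching surfactant-only control on the cells. I expect quicker release across the whole curve. That concentration range comes from limited work on one formulation, so my own replicates will settle Friday's choice.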